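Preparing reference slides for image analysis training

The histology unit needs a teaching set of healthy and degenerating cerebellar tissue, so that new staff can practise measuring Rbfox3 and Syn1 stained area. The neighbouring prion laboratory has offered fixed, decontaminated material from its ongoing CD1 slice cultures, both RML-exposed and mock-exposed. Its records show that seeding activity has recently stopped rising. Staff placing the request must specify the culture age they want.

CD1 mice express normal amounts of prion protein, so their slices degenerate about as slowly as the animals do.

1. Request days 140 and 168, favouring 168, which good cultures can reach. Visible loss follows the prion plateau by about two months, so slices fixed now would probably look healthy.
2. Request mocks of identical age, because time in culture can also alter staining.
3. Verify reduced stained area against those mocks before labelling any slide as degenerating, because the evidence for this timing is slight and batches may differ.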